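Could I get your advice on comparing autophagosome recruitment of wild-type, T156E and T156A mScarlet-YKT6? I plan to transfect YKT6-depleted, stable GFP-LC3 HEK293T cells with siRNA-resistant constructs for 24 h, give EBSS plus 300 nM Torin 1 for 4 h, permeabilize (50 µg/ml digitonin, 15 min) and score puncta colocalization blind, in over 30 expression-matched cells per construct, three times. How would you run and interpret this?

The order of permeabilization and fixation matters here, because much of YKT6 is cytosolic and can hide the membrane-bound pool. Digitonin before fixation should wash that haze out while retaining lipid-anchored YKT6 and LC3-II. However, the remaining red signal is partly your outcome, so matching cells on it could erase a real recruitment difference. Record mScarlet intensity before extraction and match on that.

I would also consider whether the mutations change autophagosome number or lifetime. If T156E slows fusion, GFP-LC3 puncta will accumulate, and double-positive counts could double without any increase in YKT6 per autophagosome. That could easily mislead a raw count, but matters much less if you measure the fraction of LC3 puncta carrying YKT6 and the intensity per punctum.

Finally, mScarlet survives in lysosomes, so four hours of strong autophagy could produce red puncta that are merely cargo. This should contribute little to colocalization because GFP is quenched there, and a LAMP1 stain will let you exclude those structures.

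I would go ahead, keeping the tag N-terminal so that the C-terminal cysteines can be lipidated. Confirm knockdown and full-length expression, grow the cells on poly-lysine, extract gently with identical timing, and fix immediately. Include fed cells and mScarlet alone, and estimate chance overlap by shifting one channel. Then compare the YKT6-positive fraction and background-corrected intensity of LC3-positive, LAMP1-negative puncta, reporting LC3 puncta number separately. Similar values would mean that recruitment tolerates both substitutions, even if fusion is affected. Lower values for T156E, with T156A at or above wild type, would suggest that phosphorylation opposes association, while the reverse would suggest that it favours recruitment or retention. If both mutants fall, suspect a structural need for the threonine. Any claim about fusion needs a separate flux assay.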